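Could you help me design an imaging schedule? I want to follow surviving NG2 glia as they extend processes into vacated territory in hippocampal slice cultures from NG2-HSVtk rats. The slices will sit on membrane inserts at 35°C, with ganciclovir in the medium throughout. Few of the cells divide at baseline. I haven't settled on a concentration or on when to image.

You're relying on survivors while keeping them under a treatment that kills dividing cells. Wherever filling a gap involves division, the responders can become casualties, opening still more gaps.

The glia you want to film are exactly those likely to divide next. If you infer a leisurely decline from baseline division, you may start imaging after they have gone.

In living rats of this kind, continuous ventricular dosing at 240 μg a day can clear about 85% of hippocampal NG2 glia in one day and over 99% in two, probably for this reason. Labs have had mixed results, and in slices I can only suspect it. Pilot concentrations spanning at least twentyfold, and image from drug addition every few hours. Confirm losses with NG2/Olig2 counts at 12, 24 and 48 hours, then pick a window that still contains survivors.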